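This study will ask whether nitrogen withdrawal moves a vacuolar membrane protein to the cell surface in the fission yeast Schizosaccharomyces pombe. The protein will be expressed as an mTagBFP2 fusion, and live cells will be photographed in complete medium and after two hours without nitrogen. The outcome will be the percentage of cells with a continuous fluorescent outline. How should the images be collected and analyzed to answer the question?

A quick fed-versus-starved comparison could credit starvation with an outline that comes from the labeling or imaging. In live budding yeast, many mTagBFP2 organelle fusions can show a surface ring that appears in some experiments and not others, probably owing to the tag, though possibly to blue background. That behavior cannot be assumed in fission yeast or in starved cells, so we will check it as a risk.

We will construct a GFP fusion with identical promoter, linker, terminus and copy number. Both fusions will be imaged side by side, fed and starved, on several separate days. Outline percentages will be reported for each day, and one day without outlines will not count as clearing the blue construct. In a session where blue outlines are present, we will image the untagged parent with the same starvation, medium, mounting and blue-channel settings.

Outlines shared by the parent will be classed as background. Outlines found only with mTagBFP2 will be classed as a probable tag artifact. We will conclude that the protein moves only if starvation reproducibly increases the surface signal of the GFP fusion as well.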